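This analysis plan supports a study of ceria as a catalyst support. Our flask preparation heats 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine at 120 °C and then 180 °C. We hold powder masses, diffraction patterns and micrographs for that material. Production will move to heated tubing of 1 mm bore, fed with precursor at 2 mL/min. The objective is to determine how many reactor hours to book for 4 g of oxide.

A booking calculated for precursor alone would assume uninterrupted output from a tube that is likely to clog. We will therefore add water at 1.5 mL/min through an unheated tee and let it boil, leaving the shielded outlet vented and without a back-pressure regulator. Steam is thought to keep the droplets moving. Hours will equal 4 g divided by the measured hourly oxide output, corrected by thermogravimetry for roughly one-fifth non-oxide mass. We will provisionally reserve six hours and compare timed fractions, because long-term fouling is uncharacterized.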